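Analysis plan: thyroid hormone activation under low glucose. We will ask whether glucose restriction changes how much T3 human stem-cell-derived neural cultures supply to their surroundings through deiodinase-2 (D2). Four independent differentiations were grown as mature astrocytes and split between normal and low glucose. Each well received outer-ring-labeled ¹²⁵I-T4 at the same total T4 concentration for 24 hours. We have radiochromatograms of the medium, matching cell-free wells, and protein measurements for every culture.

We will analyze the medium directly. This readout can miss active D2 when newly made T3 stays inside cells or is destroyed before it leaves. That is a concern in precursor-rich cerebral organoids around day 20, which should be assayed as sonicates with unlabeled T3 to compete for deiodinase-3. Our cultures are mature astrocytes, which export their T3, so the samples in hand suit the question.

For each well, we will calculate the fraction of recovered counts in the T3 peak and subtract the corresponding fraction in cell-free medium. Net release, in pmol/mg/h, will be 2 × corrected T3 fraction × total pmol T4 ÷ (mg protein × 24). The factor of two is needed because half of the converted label leaves as iodide.

Replicate wells will be averaged to give one value per condition per differentiation. We will report the mean paired difference across the four differentiations, with its 95% confidence interval, and interpret it as the effect of glucose restriction on net T3 release from living astrocytes.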